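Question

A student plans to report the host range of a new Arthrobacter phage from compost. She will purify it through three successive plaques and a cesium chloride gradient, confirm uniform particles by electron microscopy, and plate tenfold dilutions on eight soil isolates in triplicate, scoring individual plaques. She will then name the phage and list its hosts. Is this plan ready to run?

Model answer

Clearing without infection is the familiar objection, but scoring individual plaques in dilutions answers it.

The weakness is that every sign of purity could also be given by a mixture. When two things produce one readout, the observer usually records only the one expected. In DNA repair assays, for example, unrepaired molecules nicked on both strands can yield the same fragments as repaired ones, and are scored as repair.

Here the readouts are a plaque, a band and a particle shape. A second phage matching on all three would go uncounted, and its hosts might be added to those of the first.

Among cyanophages, two different genomes in indistinguishable particles can persist through three plaque purifications and banding, and turn up together in single plaques. The reason is unknown, and whether this compost stock is affected needs checking.

The plating can proceed, but its results belong to the stock until its contents are known. She should sequence nuclease-treated particles from that stock, assemble all clean reads de novo, and count complete genomes. One that accounts for essentially all viral reads justifies one name. Several call for genome-specific PCR on fresh single-plaque lysates. She should propagate and resequence lysates with one marker, or report co-occurring phages if the markers stay together.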